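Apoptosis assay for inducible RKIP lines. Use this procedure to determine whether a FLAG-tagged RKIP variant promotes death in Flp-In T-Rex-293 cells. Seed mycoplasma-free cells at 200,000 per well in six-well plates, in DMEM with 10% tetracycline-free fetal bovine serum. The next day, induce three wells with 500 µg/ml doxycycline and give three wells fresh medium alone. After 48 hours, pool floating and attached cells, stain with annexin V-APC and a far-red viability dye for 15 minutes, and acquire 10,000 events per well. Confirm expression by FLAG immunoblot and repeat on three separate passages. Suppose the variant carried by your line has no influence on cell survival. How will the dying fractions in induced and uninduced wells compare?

Comparing induced with uninduced wells assumes that the inducer does nothing to survival by itself. T-Rex-293 cells suit that approach at the usual doxycycline concentrations of about 0.01–1 µg/ml, which release the Tet repressor with little toxicity. The stated 500 µg/ml is roughly 1 mM, at least 500 times the usual dose.

Doxycycline inhibits mitochondrial translation at low µg/ml concentrations and commonly impairs growth and survival in the tens to low hundreds. Exposure to 500 µg/ml for 48 hours should therefore cause substantial death whatever the transgene does. The medium-only wells cannot separate drug from protein, a FLAG band would only confirm expression, and further passages would reproduce the artefact.

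A second concern is that APC and many far-red viability dyes share a detection channel. Depending on the dye and filters, early apoptotic and membrane-damaged cells may be indistinguishable, although this would not hide a large rise in total death.

As written, the induced wells will show a much higher dying fraction than the uninduced wells, quite possibly most of the cells, making a neutral variant look pro-apoptotic. The concentration may be a unit error for 500 ng/ml. Induction should use that or the lowest effective dose, with parental or empty-vector cells given the same doxycycline and a viability dye well separated from APC. Under those conditions, a neutral variant should give similar dying fractions in both sets of wells.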